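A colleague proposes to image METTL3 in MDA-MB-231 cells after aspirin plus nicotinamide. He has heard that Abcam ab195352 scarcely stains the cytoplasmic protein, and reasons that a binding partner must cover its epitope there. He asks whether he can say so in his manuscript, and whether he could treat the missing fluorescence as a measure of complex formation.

He can state the detection failure, but neither assert that explanation nor build an assay on it. In cultured cells, ab195352 largely overlooks cytoplasmic METTL3 in images, while passing knockdown validation and recognizing both pools on blots. A binding partner is only one candidate, alongside conformation and fixation, so missing fluorescence cannot measure complexes.

He should describe the cause as unresolved and drop the binding readout. The revised plan is to image with Proteintech 15073-1-AP at 1:100, then corroborate the shift with nuclear and cytoplasmic blots and, if practical, anti-Myc staining of Myc-tagged METTL3.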